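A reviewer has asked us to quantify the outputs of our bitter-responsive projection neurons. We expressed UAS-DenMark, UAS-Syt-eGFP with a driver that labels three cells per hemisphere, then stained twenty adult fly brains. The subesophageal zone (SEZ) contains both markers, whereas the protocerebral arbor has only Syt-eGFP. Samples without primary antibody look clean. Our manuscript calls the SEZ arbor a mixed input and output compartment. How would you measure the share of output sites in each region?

Before calculating shares, find out how much green the reporter produces alone. It can stain the SEZ aberrantly with unrelated drivers, adding false output sites to a dendritic arbor. Your sparse driver and twenty brains offer no protection, because each brain contains the same reporter. Leaving out the primary antibody does not test for unwanted GFP expression.

1. Cross the very same stock to flies lacking Gal4. Stain several progeny in parallel with new experimental brains, and use identical acquisition settings. Give this step priority, because your counts depend on it.
2. Pull up any images of unrelated drivers crossed to this stock. Regard a recurring SEZ pattern as suspected background.
3. Label your neurons separately with a membrane marker, preferably as single-cell clones. Check that puncta follow their branches in single optical sections, as a projection can overlay fibers from different depths.
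4. Use the variation among control brains to set your threshold. Count puncta only if they follow the branches and are absent from, or clearly stronger than, the same location in controls. Apply this rule to the protocerebrum too, then divide each region's accepted count by the accepted total. Do not simply delete the SEZ signal, since true terminals can coexist with background.
5. If the distinction stays uncertain, repeat with tagged Bruchpilot-short, including its own driverless control.

For now, replace "mixed compartment" with a statement that the labeling suggests SEZ input and protocerebral output. Mention the SEZ puncta, and explain that possible aberrant reporter labeling kept you from interpreting them. Should the controls reproduce the pattern, identify it as background in the figure legend. Local output would then be unproven rather than ruled out.

The warning comes from a single laboratory's qualitative observation, with no reported driverless control. Its cause, magnitude and relevance to other insertions are unsettled. If your controls have no SEZ signal, you can set it aside.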